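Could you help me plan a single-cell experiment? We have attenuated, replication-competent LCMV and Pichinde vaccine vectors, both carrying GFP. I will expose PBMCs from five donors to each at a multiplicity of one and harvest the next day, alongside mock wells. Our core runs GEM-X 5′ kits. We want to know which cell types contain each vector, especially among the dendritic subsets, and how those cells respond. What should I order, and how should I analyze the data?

Order the standard kit, keep its oligo-dT primer unchanged, and add the vector genes to your alignment reference. Arenavirus RNAs lack poly(A) tails, so custom primers look necessary, but the ordinary chemistry captures these RNAs readily. Internal priming may explain this, although the mechanism is unsettled.

1. Enrich HLA-DR-positive cells before loading, since you care about dendritic subsets. Even then, 3,000 cells may include only dozens of each subset.
2. Sequence to at least 30,000 reads per cell.
3. Append each vector's NP, GP, L and Z coding sequences, plus a single copy of GFP, to the human reference as annotated genes. Align every sample to it, mocks included. This step matters most, because a human-only reference leaves vector reads uncounted.
4. Score a cell as positive if it has any vector gene detected. Within each donor and cell type, divide positive cells by all cells. Report depth-normalized NP among the positives separately, as a vector can reach many cells while leaving little RNA in each.
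5. Verify that mocks are negative and that monocytes and dendritic cells hold most of the signal. Expect roughly a third of monocytes to be positive, and very few lymphocytes. Mocks contain no free vector RNA, so assess that background in empty droplets and lymphocytes from exposed wells. Raise the threshold if it is appreciable.
6. Within each cell type, compare host expression among positive cells, exposed negative cells and mock cells.

Save an aliquot for GFP flow cytometry. Custom primers are worth considering only if that shows infection while the sequencing signal stays poor.

Absolute sensitivity is unknown, so some negative cells may be infected, and finding RNA does not prove productive infection. Support for this approach is limited to conditions much like yours, so run a pilot before moving to 3′ kits, non-replicating vectors or animal tissue.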